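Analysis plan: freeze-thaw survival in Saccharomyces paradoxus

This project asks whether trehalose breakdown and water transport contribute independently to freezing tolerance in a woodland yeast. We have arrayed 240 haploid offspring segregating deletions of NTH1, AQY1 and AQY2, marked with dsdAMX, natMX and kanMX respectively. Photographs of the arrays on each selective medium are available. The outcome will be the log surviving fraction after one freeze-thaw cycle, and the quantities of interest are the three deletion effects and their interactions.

Rationale. NTH1 genotypes will be established molecularly for all offspring before survival is modeled. D-serine selection depends on uptake and nitrogen source, and may misclassify many more strains than antibiotic selection does. Support for this concern is sparse and may not transfer between species, so we will measure the rate in our material. Parental controls, repeat pinning and 1:1 ratios will not count as validation, since errors can be specific to progeny backgrounds, reproducible and mutually offsetting.

Primary genotyping. We will score the photographs, holding the D-serine results as tentative. All 240 stocks entering the survival assay will undergo colony PCR with one primer beside NTH1, one inside it and one inside dsdAMX, designed so that product size identifies the allele. Each run will contain both parents and a control without DNA. Absent bands will trigger a repeat, and double bands will trigger restreaking and a ploidy check.

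Supporting checks. About 30 strains spanning the eight classes will be tested by PCR at both aquaporin loci. Any confirmed error will extend testing at that locus to all strains. An error-free sample will be reported only as a rate below about 10%, with 95% confidence. Any expression or sequence data will be checked for background-level signal at deleted genes. Should all offspring be sequenced, those data will replace PCR.

Reconciliation. Disagreements will be tabulated by direction, plate and background genotype, then retested from single colonies. The dataset will retain separate plate, molecular and final fields. Unsettled calls will be coded as missing, and segregation will be tested again.

Estimation. Log survival will be regressed on the final genotypes and their interactions. With balanced alleles, uncorrected random errors at a symmetric rate e would multiply every NTH1 term by roughly 1 − 2e, so a rate of 10% would erase about a fifth of each. Errors related to strain vigor could also suggest dependence where none exists.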